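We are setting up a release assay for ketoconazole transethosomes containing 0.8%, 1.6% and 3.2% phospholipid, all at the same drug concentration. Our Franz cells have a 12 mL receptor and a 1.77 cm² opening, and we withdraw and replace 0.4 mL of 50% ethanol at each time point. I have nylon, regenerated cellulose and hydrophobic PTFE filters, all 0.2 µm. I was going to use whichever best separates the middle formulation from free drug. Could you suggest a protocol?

Base your choice on how all three formulations behave on all three filters. Vesicles may associate with a filter and look slow for that reason alone, so seeking the best separation can select the worst interference. Filters can agree on free drug and lean vesicles yet disagree enough on rich ones to reverse the order. Your 3.2% formulation is therefore essential.

1. Prepare a fourth donor of ketoconazole dissolved at the same concentration in the formulations' own solvent. Assign about six replicates to each donor on each filter.

2. Presoak the filters in receptor medium for an hour. Hydrophobic PTFE can work in 50% ethanol, though it may not wet if you later move to an aqueous buffer.

3. Sample over about eight hours and calculate Q = (CV + vS)/A. C is the current concentration and S is the sum of all earlier ones. For you, V is 12 mL, v is 0.4 mL and A is 1.77 cm².

4. Fit the linear stretch of Q against the square root of time. Take the slope as the rate, and square the horizontal intercept to get the lag.

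5. Cut up every used filter, sonicate it for 15 minutes in ethanol and assay the ketoconazole. Include the solution cells, because binding can hide behind a normal rate.

6. For each donor, calculate rate ratios between filters with confidence intervals. If a ratio moves with phospholipid content beyond replicate scatter, or the formulations swap places, at least one filter is shaping your answer.

7. Discard any filter on which slower release comes with longer lag and greater retention. Keep one with little retention and short lags throughout the series.

8. Look for phospholipid in the receptor, since escaped or broken vesicles could raise the apparent rate.

The evidence favoring PTFE is narrow and supplies no pass marks, so let your own measurements decide. Skin permeation may follow a different order and needs its own experiment.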